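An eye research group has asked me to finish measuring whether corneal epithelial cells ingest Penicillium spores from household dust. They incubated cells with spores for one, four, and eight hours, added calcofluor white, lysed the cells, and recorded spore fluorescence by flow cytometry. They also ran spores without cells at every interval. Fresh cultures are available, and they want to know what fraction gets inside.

Their design assumes that a spore outside a cell stains as brightly as one that never met a cell. That can fail badly with Aspergillus on airway epithelium, where external conidia become dim enough to make minor uptake look nearly complete. Stalled germination may leave less wall material to stain, though this is unproven. Matching incubation times cannot reproduce the cells' influence, and any correction built on those controls carries the same error. I do not know whether Penicillium on corneal cells behaves likewise, so I will measure position.

1. I will label all spores before adding them and hold serum constant, since serum also weakens staining.
2. At each interval, plus one early enough for negligible uptake, I will wash, fix, and label membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. I will collect confocal z-stacks covering the full cell height, because one plane can make a resting spore look engulfed.
4. Using orthogonal views, I will call a spore internal only if it lies entirely within the cell outline.
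5. I will score 100–200 cell-associated spores per well, in three wells in each of three independent experiments.
6. I will calculate 100 × internal / (internal + surface-bound). Washing removes spores, so this does not describe the inoculum.

Macrophages will be my positive control. They should take in roughly 70% or more of associated Aspergillus conidia within an hour, which is only a guide for this mold. Any uptake inhibitor will first go on spores alone with FUN-1, since such drugs can suppress fungal metabolism directly. Inactivity itself proves neither ingestion nor death.

I will use the flow assay only if it gives separate populations, visibly external spores in coculture stain brightly, and its percentages match parallel stacks, including the earliest ones.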